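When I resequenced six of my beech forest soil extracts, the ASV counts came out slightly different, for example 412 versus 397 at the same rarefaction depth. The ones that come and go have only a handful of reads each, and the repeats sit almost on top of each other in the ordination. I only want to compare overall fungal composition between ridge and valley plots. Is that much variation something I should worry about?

No, that is normal technical variation. A difference of 412 versus 397 is under 4%, and ASVs with a handful of reads come and go by chance during PCR, sequencing and rarefaction. Your repeats sitting almost on top of each other shows that overall composition is reproducible, so there is no need to resequence more.

I would go ahead like this:

1. Keep one library per extract, choosing by a consistent rule such as using the original run. The repeats are not independent samples. If you have several cores per plot, combine them or account for that nesting, since the plot is your replicate.
2. Rarefy to a common depth and calculate Bray-Curtis dissimilarities on square-root transformed proportions. This stops a few dominant ectomycorrhizal fungi from dictating the result while giving rare ASVs little weight. Hellinger distance is a good alternative if you want PCA or RDA. Presence-absence measures such as Jaccard are more sensitive to the flicker you noticed.
3. Test ridge against valley with PERMANOVA, for example adonis2 in vegan with 999 permutations, and report R squared alongside the p-value. If plots are paired by site, restrict permutations to within pairs.
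4. Check dispersion with betadisper, because one habitat being more variable can also produce a significant PERMANOVA, especially with unequal group sizes.

You don't need to remove the rare ASVs for this comparison. If a reviewer asks, repeat the analysis without those below about ten reads in total, which should change very little.

The six repeats are also useful for the paper. Report the mean dissimilarity within repeat pairs beside the mean between plots, and that one sentence will show how small your sequencing noise is relative to the variation in the forest.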